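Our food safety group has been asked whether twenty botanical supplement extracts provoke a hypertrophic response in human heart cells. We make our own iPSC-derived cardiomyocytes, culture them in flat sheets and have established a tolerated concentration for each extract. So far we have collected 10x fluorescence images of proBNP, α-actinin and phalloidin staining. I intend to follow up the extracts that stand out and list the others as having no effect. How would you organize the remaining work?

Measure NPPA and NPPB transcripts for all twenty extracts, including those whose images look ordinary. A sample can raise either message two- to fivefold without a detectable change in proBNP staining or low-magnification shape, so your proposed list could clear active extracts.

Begin by confirming that your wells supply enough RNA for qPCR, especially in a 96-well format. Once the cardiomyocytes are at least 30 days old, apply each extract at its nontoxic concentration in serum-free medium for 24 hours.

Give each run a matched solvent control, 100 nM endothelin-1 and a milder stimulus such as 10 nM bryostatin-1. The milder one matters because seeing a powerful agonist says little about your ability to see a modest one.

Assay both genes, as a weak extract might affect just one. Take each gene's Cq and subtract the mean for two references, such as ACTB and 18S. With that ΔCq, relative expression equals 2^−(ΔCq extract − ΔCq solvent). Collapse technical replicates to one value per differentiation, and try to complete four or five separate differentiations.

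Let the spread among solvent controls determine your cutoff. You can begin at 1.5-fold, though that figure has not been validated. An extract belongs on the no-effect list only when both positive controls have responded and neither gene's upper confidence limit reaches the cutoff. Anything uncertain needs another run.

For supporting pictures, read perinuclear proBNP at 24 hours after adding brefeldin A at hour 21, and read cytoskeletal brightness and area at 48 hours. Do not demand bigger cells. With endothelin-1, you may see the same footprint, about four-fifths of the fiber area and roughly a third more intensity. Pictures can clear extracts only if they dependably pick up bryostatin-1.

These expectations come from defined compounds in one line, so try the controls under your own conditions first. Describe positives as showing hypertrophy-associated signaling. Demonstrating growth takes separate work, such as confocal volume measurement.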